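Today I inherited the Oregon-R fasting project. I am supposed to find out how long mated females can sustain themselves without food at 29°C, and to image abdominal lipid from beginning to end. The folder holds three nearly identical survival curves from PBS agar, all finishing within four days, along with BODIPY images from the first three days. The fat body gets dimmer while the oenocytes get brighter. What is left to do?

I doubt these curves show the whole fast. Flies on PBS can die while they still have usable fuel, and a medium that shortens life would do so in every replicate. A dimmer fat body only tells me that lipid is being spent.

The main change is to keep the holidic diet's salts, metals and buffer while leaving out its sugars, amino acids, lipids, nucleic acid precursors and vitamins. The longest survivors could then reach about ten days.

I will check my remembered amounts against the formula. A litre starts with 20 g agar autoclaved in 850 mL purified water. Once it cools to 60°C, I stir in 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Individual stocks then supply 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. I bring it to volume and pour.

Each vial gets 15 females at 65% humidity, with fresh medium on alternate days and death counts morning and evening.

I need spare vials for dissections through day seven at least, guided by a pilot curve. Our images cover only the early phase. Oenocytes later lose their droplets, and small ones appear in the neighbouring fat body after about day five.

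Since this rests on little evidence, I will compare mineral agar with PBS agar, water agar and pH-matched mineral agar lacking acetic acid. That last arm tests whether the acid's roughly 10 kcal/L matters. If calorie-free media give different survival times, the shorter cannot reflect reserves alone, though I won't know whether minerals, pH or salt load is responsible.

Finally, I will measure triglyceride and glycogen in dying flies before writing "exhausted", and state medium, strain, sex and temperature with every survival figure.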